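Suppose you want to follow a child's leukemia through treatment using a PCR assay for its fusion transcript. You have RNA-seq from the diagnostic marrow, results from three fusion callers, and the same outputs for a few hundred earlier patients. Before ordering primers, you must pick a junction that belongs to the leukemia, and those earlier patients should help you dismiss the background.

You might discard whatever has often been reported before. But who reported it? One indiscriminate program can scatter false reports of a real fusion across your archive, and there goes your best marker. So keep the caller's name on every call, old and new. Ask first whether two callers agree in this child. Then ask what fraction of earlier patients had that same level of agreement, and discard pairs well above any real driver's prevalence. This counting rule rests mainly on reasoning, so try it on confirmed cases before buying primers.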